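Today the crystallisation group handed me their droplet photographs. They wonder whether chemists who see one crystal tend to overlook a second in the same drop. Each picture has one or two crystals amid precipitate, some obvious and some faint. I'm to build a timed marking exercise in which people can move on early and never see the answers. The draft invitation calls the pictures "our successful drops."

That phrase gives away that every drop has a crystal. Knowing this, a chemist would stare until something turned up, then relax. Lone crystals would be found more often, complete pairs about as often as before. Since lone-crystal accuracy sets my expectation for pairs, I'd report an inflated second-crystal penalty.

I'll delete "successful" and explain that a drop could have no crystals, one or two. I'll also request some precipitate-only pictures and make unmarked submissions possible. My write-up will quote the wording and show single and paired accuracy side by side.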